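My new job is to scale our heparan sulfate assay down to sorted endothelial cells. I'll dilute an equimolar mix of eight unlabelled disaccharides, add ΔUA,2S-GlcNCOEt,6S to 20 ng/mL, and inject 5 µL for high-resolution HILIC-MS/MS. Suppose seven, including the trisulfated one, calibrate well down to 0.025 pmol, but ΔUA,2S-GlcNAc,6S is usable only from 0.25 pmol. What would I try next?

Sulfate loss in the source would be a poor explanation, since the species most prone to it would be doing fine. I should ask instead what my dilution series leaves undiluted. When one ingredient is held level and resembles a target, any response it gives in that target's channel takes over as the target recedes. The curve then flattens, however well the target ionises.

My undiluted ingredient is the internal standard, at about seven times the bottom calibrant and only one CH₂ from the troublesome analyte. Low readings would be too high. I could spend a week improving transmission and merely amplify the background along with the signal.

An analogue standard can set the floor for the compound it most resembles, so I'll test that before touching the source. On a clean system, I'll inject solvent, then replicate blanks with only the spike at, say, 5, 10 and 20 ng/mL. Background area that scales with the dose comes from the standard.

If its retention and fragment ratios match authentic ΔUA,2S-GlcNAc,6S, it is probably an impurity, which no resolving power can remove. I'd try less spike, another lot or another standard. If it follows the standard's retention, I'd change the isolation window, fragments or gradient. If the blanks are clean, I'll turn to adducts, adsorption and suppression. Otherwise I'll repeat the low calibrants with the smallest spike that gives precise areas, and use that same concentration for the cells.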